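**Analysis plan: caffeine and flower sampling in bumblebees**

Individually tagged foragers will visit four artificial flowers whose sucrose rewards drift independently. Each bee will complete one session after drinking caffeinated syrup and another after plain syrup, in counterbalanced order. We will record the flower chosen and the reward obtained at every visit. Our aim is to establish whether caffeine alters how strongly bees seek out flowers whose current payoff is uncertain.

We will model perseveration across the whole visit history. A last-visit bonus would let longer habits pass as uncertainty avoidance, potentially masking caffeine's effect.

Every flower's trace starts each session at zero and updates after each visit as H ← (1 − α)H + α·1[visited]. Choices follow softmax[β(μ + φU + ρH)], where μ is Kalman-filtered reward and U counts distinct other flowers visited since that flower.

Caffeine will hierarchically shift trace weight ρ, update rate α (logit scale), β and our endpoint, φ. Because bees may differ from people, we will cross-validate against last-visit and Kalman-uncertainty alternatives.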